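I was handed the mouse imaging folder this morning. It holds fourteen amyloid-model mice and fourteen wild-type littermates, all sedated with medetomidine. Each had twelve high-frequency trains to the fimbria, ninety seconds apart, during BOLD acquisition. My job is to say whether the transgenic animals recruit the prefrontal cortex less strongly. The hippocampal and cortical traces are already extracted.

I need to see each mouse's first hippocampal response before I average anything. In rats, this sort of stimulation leaves it elevated about half the time, probably from afterdischarges, and those animals can show weaker prefrontal activation many trains later. If mice do likewise, an uneven mix could look like a genotype deficit, even with train one removed.

That evidence comes from small rat groups, so I must check whether it transfers. I'll hide genotypes, normalize to the opening baseline, preserve slow signals and plot first-response recovery times. Two clusters will give me a cutoff, while one means no split. I'll also ask about electrical recordings.

Each cortical trace inherits its hippocampal label. With ninety-second spacing, I have to find the plateau myself. I'll average percent change over those trains, each against its preceding 12 seconds, giving one value per mouse. If both classes are large enough, I'll fit amplitude ~ genotype × state.

Amyloid models can be hyperexcitable, so genotype may influence class. That would be a finding, and could bias within-class contrasts, so I'll report the counts and the all-mouse comparison too.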